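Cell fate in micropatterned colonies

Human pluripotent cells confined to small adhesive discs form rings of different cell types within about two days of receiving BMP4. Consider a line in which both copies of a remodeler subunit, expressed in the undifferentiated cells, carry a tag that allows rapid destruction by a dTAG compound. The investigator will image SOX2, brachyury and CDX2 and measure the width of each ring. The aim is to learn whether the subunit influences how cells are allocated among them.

The subunit should be absent before BMP4 arrives. Delivering both reagents together is tempting, but cells begin responding while degradation is still under way, and chromatin may change more slowly than protein abundance. Either delay could leave the rings normal, however long treatment continues afterward.

Begin the principal condition 24 hours ahead of BMP4 and maintain it until fixation, alongside matched vehicle. At stimulation, stain spare colonies for the subunit, OCT4 and NANOG. This establishes that depletion succeeded and that the colonies still express pluripotency factors.

Two further sets of colonies define the sensitive period. The first receives compound at 0, 12 or 24 hours after BMP4 and keeps it. The second is pretreated and then washed at those same times. Fix everything together, and measure how quickly the subunit returns, since depletion outlasts washout. Moving one boundary at a time shows separately how early loss must begin and how long it must last.

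These intervals are starting guesses that need testing for each target and line. Adopt the shortest exposure that reproduces the continuously treated pattern.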